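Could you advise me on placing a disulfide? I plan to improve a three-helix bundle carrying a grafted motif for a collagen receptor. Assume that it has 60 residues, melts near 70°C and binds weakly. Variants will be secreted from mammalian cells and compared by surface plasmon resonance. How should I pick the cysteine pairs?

Most people would worry about getting the bond to form, but secretion already supplies an oxidising route. I would think harder about letting heat resistance tell you which regions need no help. An easily met criterion flatters anything whose real task has further requirements. Drug-treated Leishmania parasites, for instance, can keep intact membranes and look alive while being unable to divide.

Your bundle could likewise be folded while seldom holding its motif correctly. Searching only beside the motif might then cost you the best binder.

Even at this melting temperature, a distant crosslink between scaffold residues can raise affinity over tenfold and beat adjacent ones, probably by repositioning the helices. That isn't guaranteed, so search the whole bundle, sparing receptor contacts. Include a pair connecting the far ends of the motif's two helices, a junction pair and a motif-to-third-helix pair. Titrate every one alongside the parent.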